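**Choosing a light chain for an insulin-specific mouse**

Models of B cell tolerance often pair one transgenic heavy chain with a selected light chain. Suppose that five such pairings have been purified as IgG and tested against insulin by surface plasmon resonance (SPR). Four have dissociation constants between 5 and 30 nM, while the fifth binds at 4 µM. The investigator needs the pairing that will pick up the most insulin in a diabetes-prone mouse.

SPR marks the micromolar pairing as an unlikely choice, but leaves the others unresolved. An apparently weaker IgG can hold insulin considerably longer as a B cell receptor, even at equal receptor density and at concentrations where insulin is monomeric. Few clones have been examined this way, and membrane expression need not improve binding, so each pairing needs its own measurement.

Transduce the light chains into IL-7-cultured marrow from RAG-deficient mice carrying the heavy chain, including a nonbinding control. Stain surface immunoglobulin with a Fab and compare cells of equal brightness. Titrate singly biotinylated insulin from 0.1 nM to 10 µM, including mouse insulin and remembering that insulin self-associates at micromolar levels. Repeat with unlabeled insulin, detected by a noncompeting antibody after quick, uniform washes. Subtract background and express each signal as a fraction of saturation.

Next, load labeled insulin, add excess unlabeled insulin, and fit an exponential decay above background. The half-life is 0.693/koff. Select the pairing with the greatest occupancy near physiological insulin levels, using half-life as corroboration, whatever its SPR rank.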